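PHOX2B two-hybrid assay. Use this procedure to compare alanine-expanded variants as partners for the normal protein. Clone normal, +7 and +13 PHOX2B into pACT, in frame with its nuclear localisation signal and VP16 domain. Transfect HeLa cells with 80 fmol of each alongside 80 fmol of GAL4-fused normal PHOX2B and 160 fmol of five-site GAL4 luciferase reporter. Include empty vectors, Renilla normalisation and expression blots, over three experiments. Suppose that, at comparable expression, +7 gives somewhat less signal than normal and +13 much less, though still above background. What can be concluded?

Alanine expansion weakens association with normal PHOX2B in this assay, modestly for +7 and strongly for +13, although +13 retains some interaction.

The reporter responds when VP16 is recruited to the promoter by GAL4-fused normal PHOX2B. That partner and the reporter are the same throughout, Renilla corrects for transfection efficiency, and the blots exclude lower protein abundance as the explanation.

Expanded PHOX2B can remain partly cytoplasmic, which raises the question of whether the variants simply fail to reach the reporter. For that to explain the result, much of each fusion would have to stay outside the nucleus. Here every pACT construct carries the vector's strong nuclear localisation signal, which drives import independently of PHOX2B's own signals, so exclusion on that scale is unlikely.

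Report Renilla-normalised activity above the empty-vector background as a percentage of the normal–normal pairing, with the variation across the three experiments. These values rank association in cells rather than measuring binding constants, and the order is normal, then +7, then +13.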